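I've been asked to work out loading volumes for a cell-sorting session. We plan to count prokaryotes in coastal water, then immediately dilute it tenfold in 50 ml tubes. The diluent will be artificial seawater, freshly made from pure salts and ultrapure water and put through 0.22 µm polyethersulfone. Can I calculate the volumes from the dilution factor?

The calculation leans on a filtered liquid being empty, and separations tend to miss a particular sort of thing, leaving a skewed result. Retinal dissection, for instance, loses the thinly populated edge and so exaggerates cell density.

But a filter can only leak cells that are fed to it. With natural coastal water, about a tenth of the prokaryotes pass, 9-15% for this membrane, and they are smaller and taxonomically distinct from the rest. A tenfold dilution in that filtrate would hold about twice the intended number.

My diluent begins as salts and ultrapure water, with no marine community to carry over. I'll mix 5 ml of sample with 45 ml of diluent, divide the count by ten, and set the loading volumes from that.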